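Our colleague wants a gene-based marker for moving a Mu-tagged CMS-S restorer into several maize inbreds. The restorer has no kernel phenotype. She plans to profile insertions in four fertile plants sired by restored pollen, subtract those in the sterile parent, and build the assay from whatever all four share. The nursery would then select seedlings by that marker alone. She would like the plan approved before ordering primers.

The marker depends on picking the right insertion, and this filter can remove it. A causal insertion sometimes goes undetected in one fertile relative. She could be left with nothing, or with a linked insertion that recombines away during backcrossing.

She should retain insertions seen in three of the four plants, testing any full match first and near misses if it fails. Each negative needs a PCR retest with controls, since it could be a missed call or swapped sample. A confirmed noncarrier might have a new restorer at another locus, though how often that happens isn't established. The kernel test for allelism cannot help, because her restorer has no seed phenotype. That plant alone should not veto the candidate.

To separate linked candidates, she should pollinate a CMS-S carrier with a normal-cytoplasm nonrestorer and genotype the offspring. Scoring several plants per recombinant class, she should look for the class with about half starch-filled pollen.

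Approve primers for this wider shortlist, and release the nursery marker once independent alleles also restore fertility.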